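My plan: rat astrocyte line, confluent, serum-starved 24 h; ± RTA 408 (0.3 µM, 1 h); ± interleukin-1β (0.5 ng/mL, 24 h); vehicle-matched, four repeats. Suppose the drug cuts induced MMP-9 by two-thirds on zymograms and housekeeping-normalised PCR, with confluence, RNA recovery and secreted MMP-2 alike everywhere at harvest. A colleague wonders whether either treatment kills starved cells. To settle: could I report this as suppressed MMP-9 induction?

If this conclusion turned out wrong, I would look first for cell death that the controls had missed. Starved cells can be fragile, and fewer living cells would secrete less MMP-9. But explaining a two-thirds fall would take the loss of roughly two-thirds of the producing cells. That should thin the monolayer, reduce RNA recovery and lower secreted MMP-2, and none of these changes. Even if dead cells stayed attached, general killing would not readily lower MMP-9 transcript relative to a housekeeping gene.

Could a small subpopulation make most of the MMP-9 and die selectively? That would escape the bulk controls, but it requires both highly uneven production and precisely matching drug sensitivity, which I find unlikely in a cell line. The drug-only and interleukin-only wells also look normal, as does the combination, where any added toxicity should appear.

So yes, I would report that RTA 408 suppresses interleukin-1β-induced MMP-9 expression and secretion by about two-thirds under these conditions. I would show the unchanged confluence, RNA recovery and MMP-2 alongside it to answer your colleague. A viability assay could detect minor toxicity, but this conclusion does not depend on one.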